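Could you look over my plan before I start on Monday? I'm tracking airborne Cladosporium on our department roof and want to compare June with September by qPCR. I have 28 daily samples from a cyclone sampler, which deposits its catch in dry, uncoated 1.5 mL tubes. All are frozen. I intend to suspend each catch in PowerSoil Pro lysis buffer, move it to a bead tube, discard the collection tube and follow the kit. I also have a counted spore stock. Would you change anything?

Go ahead with the extraction as you have planned it. Discarding the collection surface becomes a concern when spores are stuck to adhesive film. Soaking that film in acetone or ethanol and extracting the dried residue can leave no qPCR signal, so the film itself belongs in the bead tube. Your spores are in uncoated tubes, with no glue to hold them and no solvent to evaporate.

Add 800 µL of lysis buffer to each collection tube, vortex, and rinse the walls with the same liquid. Transfer the entire suspension, including any sediment, to the bead tube. Beat and purify according to the kit, using the same elution volume throughout.

Mix June and September samples within each batch, and include an unused collection tube, a reagent blank and an aliquot of your counted stock. Fit your standards to Cq = m × log10(copies) + b. Total copies then equal 10^((Cq − b)/m) × elution volume / template volume. Divide by the volume of air sampled that day before comparing the months.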